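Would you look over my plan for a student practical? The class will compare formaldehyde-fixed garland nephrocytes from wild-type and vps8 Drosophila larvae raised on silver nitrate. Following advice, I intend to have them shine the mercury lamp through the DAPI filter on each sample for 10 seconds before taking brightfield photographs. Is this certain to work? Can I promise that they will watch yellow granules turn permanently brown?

You can expect the genotype comparison to work, but don't promise the transformation. After that exposure, fixed wild-type garland cells contain clearly brown granules, while vps8 cells contain almost none. The shift from yellow and its permanence are less secure, and how much contrast the UV contributes is unsettled. The step is still worth keeping, since untreated inclusions can be only yellowish and a common dose puts everyone's slides on an equal footing.

Stay close to the conditions in which it works. Start eggs on minimal food made from 20 g yeast and 35 ml of 1.5% agar, with silver nitrate at 0.005%, and set up control vials without silver. Collect wandering third-instar larvae, dissect in PBS, and leave the cells in 4% formaldehyde in PBS for 30 minutes at room temperature.

Rehearse on the classroom microscope with surplus wild-type cells from each food. Take one picture before any UV, another after 10 seconds and a third after 20 seconds altogether. You may describe the browning as silver provided that the silver-free cells gain no brown granules. If the silver-fed granules are already dark and the lamp makes no difference, the class can simply use brightfield.

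On the day, students should find their cells with transmitted light, then time 10 seconds under the 100 W lamp with the Zeiss 49 DAPI set. Nobody should alter the optics between samples. Stress that mutant and silver-free cells get the full time even when they look empty, because the comparison rests on equal treatment. They should then photograph several brightfield planes at 40x/0.75, with preset camera values, and merge them by focus stacking.

Go ahead with your 10 seconds, and set the class the task of identifying which genotype has brown granules after the exposure.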